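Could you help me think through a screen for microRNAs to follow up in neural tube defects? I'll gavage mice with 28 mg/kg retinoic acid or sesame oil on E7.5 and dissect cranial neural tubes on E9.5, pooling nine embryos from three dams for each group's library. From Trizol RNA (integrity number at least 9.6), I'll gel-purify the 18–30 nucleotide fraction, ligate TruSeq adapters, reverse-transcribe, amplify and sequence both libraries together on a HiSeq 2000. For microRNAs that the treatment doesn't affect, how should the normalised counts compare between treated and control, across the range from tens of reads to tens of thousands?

Adapter ligation can favour some microRNAs over others many times over, so it is natural to wonder whether library preparation could create differences. That bias depends mainly on sequence and structure, however, and you are comparing each microRNA with itself using the same adapters and protocol. It largely cancels in the ratio, as does amplification bias. Your RNA is intact, and sequencing the libraries together removes run differences.

What remains is random scatter. From counting alone, the standard deviation of the ratio is roughly 30% at 20 reads per library, 10% at 200 and 1% at 20,000. Preparation and biological variation will keep abundant microRNAs from agreeing quite that closely, although pooling nine embryos averages out some individual variation. One library per group can't measure that variation, but it is adequate for ranking large, well-counted changes for follow-up.

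Unaffected microRNAs should therefore have about equal normalised counts in the two libraries, lying along the diagonal of a log-log plot throughout the range. As a rough guide, expect agreement within a few tens of percent or better at thousands of reads and above, widening to occasional twofold differences in either direction at tens of reads.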